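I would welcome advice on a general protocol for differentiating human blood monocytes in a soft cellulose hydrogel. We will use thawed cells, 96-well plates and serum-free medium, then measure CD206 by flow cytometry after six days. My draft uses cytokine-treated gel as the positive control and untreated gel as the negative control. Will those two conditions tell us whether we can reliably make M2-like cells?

They could mislead you, because your negative control may be strongly positive. Phosphorylated nanocellulose alone induces CD206 on most monocytes, comparably to cytokines on plastic. Unmodified gel offers no such increase.

Use that effect, and put your controls on plastic. Embed 2 million cells per mL in 0.5% phosphorylated birch gel under serum-free MammoCult with 4 µg/mL heparin. For each of about three donors, seed plastic wells with 100,000 cells, either untreated or given 50 ng/mL M-CSF at plating and 20 ng/mL IL-4 on day three. Recover gel cultures with cellulase on day six and compare live yield and CD206 within donors.

Why would a scaffold induce the marker? Most likely its surface chemistry matters, since carboxylated and sulfated gels of similar charge and stiffness seem to do less. Impurities or solids content might also play a part, so repeat the check for each preparation.

Keep the cytokines if you need conventional M2a cells. Otherwise, adopt the gel alone when it gives enough live cells, with CD206 well above untreated plastic and close to treated plastic.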